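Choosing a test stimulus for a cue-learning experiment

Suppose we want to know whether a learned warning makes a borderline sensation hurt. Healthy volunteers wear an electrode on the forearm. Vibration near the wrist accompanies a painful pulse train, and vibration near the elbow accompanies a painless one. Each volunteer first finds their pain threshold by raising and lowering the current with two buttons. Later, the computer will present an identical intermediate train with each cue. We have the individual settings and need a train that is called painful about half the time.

The volunteers control the stimulus while setting it, but have it imposed on them at test. Controlled, expected stimuli probably hurt less, and intervening painful trials may sensitize people. A self-set threshold is therefore likely to be too painful at test. Even after calibrating below threshold and cutting five pulses to three, you may find about three quarters of test trials called painful. Ratings cluster near the boundary, so a few points of overshoot change many answers.

Correct downward, then check the correction.

1. Use a scale from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain).
2. Make calibration resemble testing, including vibration at a neutral site.
3. Have volunteers adjust a five-pulse train to −5 or lower. Pulses of 0.5 ms separated by 5 ms are workable.
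4. At that current, start with one pulse for painless trials, seven for painful trials and at most three for tests.
5. Pilot with computer-delivered tests mixed unpredictably among conditioning trials. Find the proportion rated above zero for each cue, and aim for an average near 50%. This is the step that reveals the overshoot.
6. If the average is too high, try two pulses or a target of −10. Both are untested, so pilot again and confirm that the painful train still hurts, lengthening it if necessary.
7. Recalibrate between blocks, keeping the test stimulus identical across cues. Track current, mean rating and proportion painful by block.

Recalibration follows drift but leaves the bias in place. Rising currents can look like habituation while the trials actually hurt more. If ratings rise too, suspect that volunteers are turning the current up too far.

Measure conditioning as each person's difference between cues, since distance from 50% also reflects calibration. The evidence is limited and comes mainly from healthy young women, so estimate the correction locally. It may not transfer to patients, other pulse timings or computer-controlled staircases.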